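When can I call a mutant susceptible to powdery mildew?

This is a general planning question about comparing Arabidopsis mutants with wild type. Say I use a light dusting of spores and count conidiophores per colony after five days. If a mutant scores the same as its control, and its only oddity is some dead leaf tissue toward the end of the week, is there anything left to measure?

Yes. With lesions that late, inoculate heavily and count on day seven before you decide. The edr2-6 mutant can pass for susceptible in your kind of assay with Golovinomyces cichoracearum, yet it supports only about 20 percent of wild type's conidiophores per leaf area a week after a heavy dose.

Give three-week-old plants of both genotypes about 100 conidia/mm² at the same time, checking the deposit on agar-coated coverslips. Stain with trypan blue after seven days. Since the colonies merge, score mature conidiophores per mm² of leaf. Five random 0.16 mm² fields on each of ten or more leaves will do. Don't skip necrotic or blank fields, as that biases the average.

Those settings suit edr2-6, but they are only somewhere to begin with another mutant or mildew. Split one batch of plants and spores between this assay and your usual one (about 1 conidium/mm², per colony, day five). When the heavy, late version gives a clearly lower mutant-to-wild-type ratio, your usual assay is missing resistance, and you should switch for that line.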